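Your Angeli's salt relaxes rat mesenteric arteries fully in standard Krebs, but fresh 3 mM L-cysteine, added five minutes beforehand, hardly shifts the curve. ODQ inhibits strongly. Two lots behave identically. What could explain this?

My best bet is that your Krebs lacks a metal chelator. Without one, even fresh 3 mM cysteine can fail to inhibit Angeli's salt in healthy rat mesenteric arteries, so overlapping curves are not evidence against HNO. ODQ inhibits relaxation to both HNO and NO, so it cannot distinguish them, and two matching lots make bad solid unlikely.

I would consider these causes in order:

1. Trace metals are interfering. Copper may oxidise HNO to NO, which cysteine does not block, although that mechanism is unproven. Make fresh Krebs with high-purity water and include 25 to 100 µM EDTA throughout the experiment, which should restore the inhibition. Another option is 50 µM DTPA. This barely changes free calcium.

2. Cysteine is being lost in the bath. Metals and carbogen bubbling oxidise even fresh cysteine, although losing most of 3 mM is more plausible late in a long curve. Chelation helps here too. Your five minutes is already short enough, but dose briskly, and neutralise the stock just before use if it is the hydrochloride.

3. The donor is decomposing before addition. That would affect both lots and leave nitrite, which also gives ODQ-sensitive relaxation. Suspect this if you need tens to hundreds of micromolar. Make the stock and every dilution in ice-cold 10 mM NaOH.

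The quickest test is to run four rings in parallel, with and without cysteine in both standard and chelated Krebs, at matched precontraction. A rightward shift or lower maximum that appears only with chelator implicates metals. Check each experimental group, since cysteine can work in diabetic arteries yet fail in healthy ones in the same buffer. If you have spare rings, add 100 to 200 µM carboxy-PTIO, which should inhibit an NO-mediated response while largely sparing HNO. Keep the chelator even if you detect no NO component. DEA/NO is a useful control because it should be inhibited by carboxy-PTIO and unaffected or enhanced by cysteine.

If cysteine still does nothing with chelator present, test Angeli's salt left in Krebs at 37 °C for 30 minutes, alongside sodium nitrite and NaOH vehicle. Any relaxation surviving that decomposition is not due to HNO. If these are inactive, compare an unrelated HNO donor, such as a Piloty's acid derivative active at neutral pH, before attributing the response to nitroxyl.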